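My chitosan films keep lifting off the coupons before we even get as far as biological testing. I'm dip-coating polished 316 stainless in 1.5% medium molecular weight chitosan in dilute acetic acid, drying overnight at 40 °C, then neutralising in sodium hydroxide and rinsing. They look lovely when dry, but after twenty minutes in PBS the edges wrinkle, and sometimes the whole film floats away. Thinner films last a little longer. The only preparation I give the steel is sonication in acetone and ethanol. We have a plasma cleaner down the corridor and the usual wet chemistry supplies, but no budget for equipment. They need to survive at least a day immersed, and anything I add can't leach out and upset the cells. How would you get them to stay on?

I'd anchor the chitosan covalently, because it swells in PBS and has little to grip on polished steel. Aminosilane followed by glutaraldehyde is the usual route.

After solvent cleaning, plasma treat for five minutes in air or oxygen. Immediately immerse in 2% APTES in 95% ethanol for 30 to 60 minutes, rinse in ethanol and cure at 110 °C for 30 minutes. Soak in 2% aqueous glutaraldehyde for an hour in the hood, wash thoroughly, then dip and dry as usual. Washing before coating leaves very little aldehyde to leach, but soak the finished coupons overnight and check an extract on your cells.

Keep the film thin by dropping to 1% chitosan, and roughen the steel with 600 grit before cleaning if the finish isn't important. Neutralise gently, using 0.1 M sodium hydroxide in 80% ethanol, since strong aqueous alkali attacks the silane layer. Rinse to neutral pH through decreasing ethanol concentrations.

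Compare your current preparation, plasma alone and the full treatment, three coupons each, in PBS at 37 °C for 48 hours. Handle them by an uncoated end, as tweezer nicks start peeling.

If you'd rather avoid glutaraldehyde, prime overnight with 2 mg/mL dopamine in 10 mM Tris, pH 8.5, and rinse well. If edges still lift, crosslink the film lightly with genipin, though it turns blue and fluoresces.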